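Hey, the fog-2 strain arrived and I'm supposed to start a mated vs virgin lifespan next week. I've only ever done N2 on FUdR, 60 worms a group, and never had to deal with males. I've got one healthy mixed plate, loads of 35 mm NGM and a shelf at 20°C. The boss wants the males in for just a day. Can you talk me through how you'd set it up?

I'd pick all the females as L4s, give the mated group males for 24 hours on day 1 of adulthood, and run both groups without FUdR. Virgin fog-2 females make no progeny, and the drug would interfere with the reproduction you're studying.

Expand the stock now, with five or six plates of about five females and ten males each, since it only propagates by mating. Three days before mating day, let 60 or so gravid females lay for four to six hours on fresh plates. Half the offspring will be male. About two days later, separate the L4s: females have a pale half-moon at midbody and a tapered tail, while males have a swollen, blunt tail. Practise on your mixed plate first, and hold the sexes apart overnight. Discard any female plate with a male or eggs on it.

Plan for only 40 to 45% to die of old age. About half the virgins can rupture through the vulva, and even one day with males can leave half the mated females bagging, because reproduction continues as the egg-laying system deteriorates. These losses vary between labs, so check yours over the first full run and resize the repeats.

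On mating day, to get about 60 old-age deaths per group, randomly assign about 150 females to stay virgin and 200 to mate, allowing for failed matings. Use five females and ten to fifteen young males per plate, on a small spot of OP50 so they meet often. Give virgins the same lawns and a similar total density. After 24 hours, count the males out, checking the walls too.

Then put the females from both groups on individual plates for a day or two. Progeny confirm mating, so exclude and record any barren mated females or fertile virgins. You can then pool them at ten per plate, or keep them single if you want individual histories. Transfer both groups daily until laying ends, usually in seven to ten days, then every two or three days.

Score survival daily or every other day by gentle prodding, censoring bagged, ruptured and missing animals with the reason noted. Compare Kaplan-Meier curves by log-rank test, bearing in mind that brief mating may not shorten lifespan. Since the groups lose different animals, repeat the comparison counting rupture and bagging as deaths. Allow about a month, and keep the mixed stock going for two independent repeats.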